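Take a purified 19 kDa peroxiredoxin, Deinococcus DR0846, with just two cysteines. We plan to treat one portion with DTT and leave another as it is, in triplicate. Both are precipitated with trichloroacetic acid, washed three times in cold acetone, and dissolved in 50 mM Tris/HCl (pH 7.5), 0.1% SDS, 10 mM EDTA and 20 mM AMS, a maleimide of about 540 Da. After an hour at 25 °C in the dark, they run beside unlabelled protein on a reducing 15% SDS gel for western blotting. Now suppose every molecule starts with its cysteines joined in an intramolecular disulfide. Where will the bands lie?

I'll follow a molecule that starts with its disulfide closed. If it meets DTT, it gains two thiols. Acid then unfolds it and protonates them, largely stopping oxidation, while the acetone washes remove the DTT. On returning to pH 7.5 it could reoxidise, but EDTA suppresses metal catalysis and 20 mM AMS should capture its exposed thiols within seconds. Its untreated counterpart passes through all this with no thiol to offer.

Could that counterpart pick up AMS on lysines or its amino terminus? Maleimides do react with amines, but roughly a thousand times more slowly near neutral pH. An hour at this concentration could give some stray labelling, although it would take about two additions on much of the protein to mimic reduction. Slight broadening in both samples is more likely, and the difference between them would remain.

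The last vulnerable moment comes in the reducing sample buffer, where the disulfide opens with leftover AMS nearby. However, the usual excess of DTT or mercaptoethanol consumes that AMS much faster than it opens the disulfide, so the new thiols should stay unlabelled.

I therefore expect the untreated, AMS-exposed protein at about 19 kDa, essentially level with the unlabelled protein, since both run as reduced chains. The DTT-treated protein should carry two AMS groups, adding about 1.1 kDa, and run slightly higher at roughly 20 kDa. That small shift should be resolvable on a well-run 15% gel.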